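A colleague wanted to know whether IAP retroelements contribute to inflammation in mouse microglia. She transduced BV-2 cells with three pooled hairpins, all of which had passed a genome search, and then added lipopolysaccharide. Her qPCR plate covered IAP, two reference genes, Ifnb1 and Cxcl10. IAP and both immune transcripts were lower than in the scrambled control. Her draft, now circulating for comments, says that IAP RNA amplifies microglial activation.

The draft assumes that IAP was the only endogenous retrovirus to decline, but it was the only one measured. Double-stranded RNA from these elements can activate interferon and NF-κB, which can in turn drive retroviral promoters. Silencing IAP might therefore lower distant families, however clean the genome search was. The essential addition is a panel of those families.

1. Pick about five that are expressed or inducible in these cells, including some with no match to the hairpins. MusD, MERVL and endogenous MLV are candidates to look up in expression data.
2. Align and cluster each family's copies, put primers in each cluster's most conserved stretch, and confirm that they cannot amplify IAP.
3. Run them alongside IAP with no-reverse-transcriptase wells. Split the pool, and test every hairpin with and without lipopolysaccharide.
4. Subtract the reference Ct from each family's Ct, then subtract the same difference in matched scrambled cells to get ΔΔCt. The fraction remaining is 2^(−ΔΔCt). A family counts as spared only if its confidence interval rules out a meaningful loss.
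5. If others decline, write that activation weakened with reduced expression of several families after IAP targeting. IAP could start the change while supplying little of the active RNA. If they hold, claim specificity among those tested.

To implicate double-stranded RNA, she should immunoprecipitate it and measure each affected family against input. Strand-specific reverse transcription is also needed, since ordinary assays merge sense RNA with antisense RNA that may be more abundant.

Evidence for such cross-family decreases is limited, and feedback is only a candidate cause. Matching results from separate hairpins would argue against off-target silencing while leaving feedback open. As an unvalidated test, she could see whether blocking interferon or NF-κB lowers the other families in control cells, and whether restoring signaling raises them in knockdown cells.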